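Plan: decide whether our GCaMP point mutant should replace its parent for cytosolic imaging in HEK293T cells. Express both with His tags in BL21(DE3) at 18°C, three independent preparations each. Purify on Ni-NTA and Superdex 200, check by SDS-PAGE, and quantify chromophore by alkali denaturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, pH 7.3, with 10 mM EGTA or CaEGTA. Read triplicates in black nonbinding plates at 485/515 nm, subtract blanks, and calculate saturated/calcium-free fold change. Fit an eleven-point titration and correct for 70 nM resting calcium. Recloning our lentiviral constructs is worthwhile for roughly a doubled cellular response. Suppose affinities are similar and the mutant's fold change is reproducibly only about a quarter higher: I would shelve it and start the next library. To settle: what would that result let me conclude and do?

The decision concerns responses in cells, so I need to ask how tightly the purified protein measurement constrains them. The biochemistry itself looks sound. Gel filtration removes aggregates, alkali denaturation counts mature chromophore, and 10 mM EGTA overwhelms both stray calcium and 1 µM sensor. Differences in affinity or cooperativity could change resting occupancy, but the titration and the 70 nM correction address that. I would believe the improvement of about a quarter under these conditions.

What I doubt is that a quarter sets a ceiling in cytosol. GCaMP's fold change depends heavily on its small denominator, the fluorescence of the dim state, which reflects a delicate balance of chromophore protonation and contacts between domains. The assay uses protein folded in bacteria at 18°C and read in dilute buffer without magnesium. In HEK293T cells, it folds at 37°C and encounters magnesium, crowding, native calmodulin and calmodulin-binding proteins. These can raise the baseline or leave a fluorescent but poorly responsive fraction, compressing the response. Correcting for resting calcium captures none of that.

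If both proteins were compressed equally, the ranking would carry over. But a point mutation can change precisely this susceptibility. As a purely illustrative example, a parent and mutant giving fortyfold and fiftyfold in buffer could give eightfold and sixteenfold in cells. The advantage could equally vanish. Agreement among three preparations would not distinguish these outcomes, since all three omit the same conditions. The cost of lentiviral recloning is also no reason to skip cells, because HEK293T cells are easily transfected with ordinary plasmids.

I would conclude only that the mutant is modestly better in buffer, and make one change before shelving it: transiently express both sensors and compare their responses at 37°C, at similar expression, to a relevant stimulus followed by ionomycin and calcium. Apply the doubling threshold to that comparison. A doubling is probably the less likely outcome, but I am fairly sure that the buffer result alone risks discarding a useful sensor.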